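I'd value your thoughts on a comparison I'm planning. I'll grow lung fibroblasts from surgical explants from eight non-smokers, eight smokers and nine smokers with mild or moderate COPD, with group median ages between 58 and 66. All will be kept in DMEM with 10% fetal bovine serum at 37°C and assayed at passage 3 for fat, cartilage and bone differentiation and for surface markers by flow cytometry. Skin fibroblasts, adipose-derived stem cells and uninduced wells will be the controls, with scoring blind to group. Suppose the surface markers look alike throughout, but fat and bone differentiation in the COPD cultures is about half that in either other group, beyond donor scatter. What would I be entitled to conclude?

The final number comes from cells that leave the explant, survive expansion and then deposit lipid or mineral. At outgrowth, poorly migrating cells are left behind, so the result describes the culturable population. COPD tissue could supply fewer responsive cells, or cells that each respond less. Either is a real difference between cultures prepared in the same way.

During expansion, cells could become senescent while keeping their surface markers. Equal passage does not guarantee equal population doublings, and COPD fibroblasts can senesce earlier. However, to explain a halving alone, culture would have to disable roughly half of the otherwise responsive cells, selectively in one group. At passage 3, with similar donor ages and only mild or moderate disease, that is unlikely and should be evident as slow growth and enlarged cells. A smaller contribution is plausible, and senescence carried over from the lung would be part of the disease phenotype. Recorded doublings and a senescence stain would help size it.

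At induction and staining, cell loss could reduce the signal, but detachment sufficient to halve both readouts should be visible. Uninduced wells account for background, and the adipose stem cells confirm that induction works.

The justified conclusion is that early-passage lung fibroblast cultures from COPD patients have about half the adipogenic and osteogenic capacity of those from either control group, despite similar surface markers. Because smokers without COPD retain that capacity, the deficit is associated with the disease rather than smoking status alone. This does not establish its mechanism, a cartilage defect, or whether it causes or follows COPD.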